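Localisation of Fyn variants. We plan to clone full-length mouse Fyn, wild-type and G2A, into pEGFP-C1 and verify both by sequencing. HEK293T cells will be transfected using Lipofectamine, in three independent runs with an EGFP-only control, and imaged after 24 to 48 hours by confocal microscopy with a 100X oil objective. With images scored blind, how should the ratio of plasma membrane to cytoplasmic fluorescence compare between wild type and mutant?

I'll start with how Fyn reaches the membrane. The initiator methionine is removed, and N-myristoyltransferase attaches myristate to the exposed Gly2, largely during translation. That permits palmitoylation at Cys3 and Cys6, giving stable plasma membrane anchoring within minutes. G2A prevents the first step, so ordinarily I would expect a much higher ratio for wild type.

However, pEGFP-C1 puts EGFP ahead of the insert. Fyn's glycine now follows roughly 240 residues of EGFP plus a linker, and the enzyme requires a free N-terminal glycine. This is a complete block, so waiting 24 to 48 hours won't help. Myristate-independent palmitoylation or binding through the SH2 and SH3 domains might recruit a little protein, but should do so about equally for both variants. Sequencing would confirm both constructs without flagging the problem.

I also wonder whether overexpression in kidney-derived cells could misdirect the protein. At roughly a million to ten million copies in a cell of about two picolitres, the fusion would reach around 1 to 10 μM, which could saturate binding partners and strain acylation in the brightest cells. To erase the contrast, though, it would have to leave most wild-type protein unanchored, and HEK293T cells readily acylate Src-family kinases at moderate expression. That is minor beside losing the substrate terminus altogether.

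I expect the two ratios to be about the same, with both fusions mainly cytoplasmic and little membrane enrichment over EGFP alone. At roughly 87 kDa they may be more excluded from the nucleus than free EGFP, but that would not indicate membrane targeting. I would clone both into pEGFP-N1, keeping Fyn's own start, removing its stop codon and fusing in frame, then score moderately expressing cells against a membrane marker. Wild type should then show a clearly higher ratio than G2A.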